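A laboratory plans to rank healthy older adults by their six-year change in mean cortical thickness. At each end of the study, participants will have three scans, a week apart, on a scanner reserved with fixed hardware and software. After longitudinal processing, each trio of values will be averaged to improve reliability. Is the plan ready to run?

Scanner upgrades are the obvious concern, but this machine's configuration is fixed. The more interesting step is the reliance on an average to sharpen individual differences. That can disappoint when the ingredients have different true values, because real variation cancels along with noise. Averaging across cortical regions does this, which is why change in mean thickness is only about as reliable as change in a typical region.

The gain claimed here, however, comes from averaging one quantity measured three times within a fortnight. Age-related thinning over that interval is negligible, so every repeat reflects the same six-year change, and the true spread between people survives intact. Meanwhile, errors that are independent from day to day fall to a third of their variance.

Reliability will improve as intended. Run the plan as written, averaging each trio and ranking participants by annual percentage change.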